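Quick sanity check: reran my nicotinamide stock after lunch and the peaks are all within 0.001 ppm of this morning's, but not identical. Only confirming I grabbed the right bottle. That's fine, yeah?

Yes, that's fine. A difference of 0.001 ppm is only about 0.5 Hz at 500 MHz, well within normal variation from temperature, shimming and peak picking. With the same peak pattern and nothing new, it's nicotinamide, so carry on.

If you keep several nicotinamide stocks at different concentrations, check the label or compare absolute integrals at the same settings, since dilute stocks can have nearly identical shifts.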